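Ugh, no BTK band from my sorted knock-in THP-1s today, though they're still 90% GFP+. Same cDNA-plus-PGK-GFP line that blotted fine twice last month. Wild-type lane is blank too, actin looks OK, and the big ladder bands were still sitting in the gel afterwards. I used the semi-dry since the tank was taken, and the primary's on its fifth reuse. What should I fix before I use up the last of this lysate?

Fix the transfer first. A blank wild-type lane points to the blot rather than your knock-in, and the stranded ladder suggests that BTK, at about 77 kDa, stayed behind while the smaller actin got across. The tired primary is the other suspect, and you can check both without using any lysate.

Ponceau the membrane, and Coomassie the gel if you still have it. Little protein around 75 kDa on the membrane, with plenty left in the gel, confirms poor transfer. If that region transferred well, reprobe the same membrane overnight at 4°C with fresh primary and then fresh secondary. Some of the largest ladder bands often linger even after a decent transfer, so this may be all you need.

For the rerun, wait for the tank and use an 8 or 10% gel. Transfer at 100 V for 60 to 90 minutes with cooling, or 30 V overnight in the cold room, in Tris-glycine with 10% methanol. If you're stuck with the semi-dry, use its high molecular weight programme or extend the run. Make up fresh primary either way.

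Try it on wild-type lysate alone first, and load the precious sample once that band is back. Meanwhile, keep it aliquoted at minus 80°C and put some sorted cells back into expansion for a spare pellet.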